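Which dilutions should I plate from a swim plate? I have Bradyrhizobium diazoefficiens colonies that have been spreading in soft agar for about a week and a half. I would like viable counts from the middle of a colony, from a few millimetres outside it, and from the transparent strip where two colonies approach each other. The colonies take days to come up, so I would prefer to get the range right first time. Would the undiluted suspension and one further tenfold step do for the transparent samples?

Those drops would probably be too crowded to count. In 0.35% agar, expect around 10⁷ CFU/ml at 4 mm outside the visible edge and around 10⁸ in the strip. Treating the edge as barely turbid broth and assuming an exponential drop suggests 10⁵ outside, which can be 100-fold low. Thin, hazy agar can conceal many cells, and some appear to swim ahead of the front.

Collect from the outside inward, since the centre is densest. Put 100 µl of agar into 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Spot three 20 µl drops per dilution, covering total dilutions of 10⁻² to 10⁻⁶ for transparent samples and continuing to 10⁻⁸ for cloudy ones.

Count after about five days. CFU/ml equals colonies divided by (0.02 × total dilution), including the first tenfold step, so 20 colonies at 10⁻⁴ means 10⁷. Use an uninoculated plate for your blank.

The expected densities rest on one strain in one medium, so confirm them before narrowing your range.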